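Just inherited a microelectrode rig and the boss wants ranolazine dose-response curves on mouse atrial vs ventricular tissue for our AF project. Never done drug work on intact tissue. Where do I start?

Start by getting stable drug-free recordings from left atrium and a thin right ventricular papillary muscle. Both are small enough to superfuse and usually stay quiet until paced. Pin them gently in bicarbonate Tyrode's with 4 mM potassium and 1.8 mM calcium, gassed with 95% oxygen and 5% CO2, flowing at 5 to 10 mL/min at 36 to 37 °C. Pace with 1 to 2 ms pulses at twice threshold and equilibrate for an hour.

Use 10 to 30 megohm electrodes filled with 3 M KCl, and rechloride the rig's silver wires first. Look for resting potentials around −75 mV or more negative. Adjust capacitance neutralization and sample at 40 kHz or more to resolve the upstroke. If contraction keeps dislodging the electrode, try a floating electrode, or 5 to 10 µM blebbistatin throughout, protected from light.

Make a 10 mM stock of ranolazine dihydrochloride in water and apply 1, 3, 10, 30 and 100 µM cumulatively, allowing 20 to 30 minutes each. Therapeutic levels are roughly 2 to 8 µM, so the top doses are nonselective. At each dose, record at 2, 5 and 8 Hz, because block is use-dependent. Hold one impalement if you can, or average about five. Plan on six to eight mice initially, taking both tissues from each and counting animals as your n, plus time-matched vehicle controls.

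Measure maximum upstroke velocity, APD50, APD90, threshold and effective refractory period, using a premature stimulus after eight regular beats. For AF, upstroke slowing and refractoriness outlasting repolarization matter most, as ranolazine's atrial selectivity largely reflects peak sodium current block. Log resting potential too, since depolarization strengthens that block.

Don't be surprised if ventricular APs lengthen. At 30 µM, ranolazine prolongs APD90 in slowly paced mouse ventricular myocytes despite blocking late sodium current, probably by also blocking potassium currents. Intact tissue at faster rates may differ, so check against your vehicle controls. To study late current, try the more selective eleclazine (GS-6615) at 10 µM, which shortens APD90 even in healthy ventricular cells, adding about 10 nM ATX-II first if you need a larger signal. If the project depends on ranolazine's IKr effects, rabbit or guinea pig is the better model.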